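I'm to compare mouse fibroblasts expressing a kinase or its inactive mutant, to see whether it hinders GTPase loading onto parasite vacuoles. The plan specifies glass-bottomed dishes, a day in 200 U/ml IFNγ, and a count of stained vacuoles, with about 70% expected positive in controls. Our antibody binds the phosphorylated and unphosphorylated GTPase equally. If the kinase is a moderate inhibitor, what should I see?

The obvious fear is that phosphorylation will spoil the staining, but this antibody sees both forms.

However, I'd be testing at just one extreme, where everything favours the response. Under such conditions a fraction of normal activity can earn full marks. It reminds me of raft proteins in cold detergent: weakly and strongly attached ones both resist extraction, and only separate when warmed to around 20°C.

My equivalent of the cold is the IFNγ. It sets how much GTPase there is, and this dose probably makes more than the kinase can restrain. The 70% baseline is no comfort, because the positive fraction can plateau well short of 100%. Nor would the count distinguish a faint ring from a brilliant one. So I expect similar percentages even if the kinase works, and I'd be tempted to write it off.

To see inhibition that heavy induction and counting would hide, I need less cytokine and a measure of the amount loaded. I'll run controls at 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml for 24 hours, then compare the lines where the curve climbs. The sparse evidence points to below 3 U/ml, with 0.3 the best bet. In each experiment I'll choose 20–40 vacuoles per condition without viewing the GTPase channel, hold the exposure fixed and unsaturated, and subtract background. For each dose, the reduction will be 1 − (mean active intensity / mean control intensity).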